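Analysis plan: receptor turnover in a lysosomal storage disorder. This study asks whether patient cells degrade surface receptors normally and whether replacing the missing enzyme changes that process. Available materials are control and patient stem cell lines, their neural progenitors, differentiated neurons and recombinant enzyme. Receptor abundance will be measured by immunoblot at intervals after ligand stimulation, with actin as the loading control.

The primary comparison will use control, patient and enzyme-treated neurons, because progenitors may show no defect. We will assay two receptors with different entry routes: EGFR and the raft-dependent coxsackievirus and adenovirus receptor (CAR). EGFR alone could miss both impairment and rescue, however often it is repeated.

Percent remaining will equal 100 × (receptor/actin at harvest) ÷ (receptor/actin at baseline). Disease and treatment effects will be estimated separately for each receptor. Persistence of only one will be reported as cargo-selective, without attributing it to entry route, since that explanation remains unproven.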